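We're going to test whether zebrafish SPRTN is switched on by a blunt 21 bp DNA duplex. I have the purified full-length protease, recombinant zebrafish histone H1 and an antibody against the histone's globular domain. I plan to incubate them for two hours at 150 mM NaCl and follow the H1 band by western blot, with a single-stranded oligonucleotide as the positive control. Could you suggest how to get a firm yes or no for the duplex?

Look for a tiny released peptide before answering no. Short blunt duplexes can make purified SPRTN clip about 2 kDa from labelled H1's C-terminus, which is reason to check your fish proteins. A blot might miss the shortening, though that remains undemonstrated.

Attach Cy5 to an introduced C-terminal cysteine and remove free dye. Run the digests on a Tris-Tricine gel, keep the front on, and scan whole lanes before staining. Blot the same samples. Count any peptide accumulating above no-DNA and inactive-enzyme controls as activation, and switch to fluorescence if only the scan reveals it.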